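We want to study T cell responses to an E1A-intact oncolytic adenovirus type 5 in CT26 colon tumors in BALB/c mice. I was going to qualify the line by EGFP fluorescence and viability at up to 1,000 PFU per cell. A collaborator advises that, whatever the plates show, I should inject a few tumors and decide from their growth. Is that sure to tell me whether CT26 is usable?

Yes, a controlled pilot directly tests what you need to know, which is whether these tumors respond to your virus on that schedule. It cannot promise that they will, and nobody has established that it picks models better than other approaches.

Without it, you could discard a useful line. B16 melanoma exposed to the E1A-intact ZD55 backbone shows essentially no EGFP or killing at your top dose. Those cultures nevertheless express the early viral protein E1A and raise surface MHC I and CD80, and injected subcutaneous tumors respond strongly through CD8 T cells. That full pattern is established for B16 with ZD55, so CT26 needs its own test.

1. Grow subcutaneous CT26 tumors to about 80 mm³ in immunocompetent BALB/c mice. Do not substitute nude mice, in which even B16 responds much more weakly.
2. Randomize a small cohort to virus or vehicle. Give 7.5 × 10^8 PFU in 50 μL intratumorally each day for five days, with matching vehicle injections.
3. Compare growth of the injected tumors. This measures response without identifying the cells that the virus enters.

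If you also need viral gene expression and CT26 stays dark, blot for E1A one to two days after 1,000 PFU per cell. Include uninfected cells, cells washed and harvested immediately after virus addition, and infected permissive human cells such as A375. Repeat if the controls fail. New E1A keeps CT26 a candidate, though it could come from many stalled infections or a few infected cells. If only A375 is positive, use another line for expression work, even though slight entry or a response in mice is still possible.

Neither E1A nor the surface markers are established predictors of response. Run the pilot, and keep CT26 for your T cell study if its tumors respond.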